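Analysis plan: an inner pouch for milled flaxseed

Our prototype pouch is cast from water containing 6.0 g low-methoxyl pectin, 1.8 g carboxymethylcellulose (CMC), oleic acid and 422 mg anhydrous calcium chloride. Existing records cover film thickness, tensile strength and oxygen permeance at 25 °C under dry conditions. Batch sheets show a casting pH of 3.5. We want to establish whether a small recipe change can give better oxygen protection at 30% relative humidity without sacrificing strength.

**Rationale.** We will vary the counter-ion while fixing calcium at 3.8 mmol. Pectin's ionized fraction is approximately 1/(1 + 10^(3.5 − pH)), so our chloride mixture offers only half its carboxyl groups for calcium bridging. A larger chloride dose would leave it acidic and could cause cracking. Weakly basic calcium salts should give pH 4.4–4.8 and a tighter oxygen barrier, probably through fuller crosslinking. Because other laboratories' findings disagree, we will verify this against a concurrent control.

**Procedure.**

1. Independent replicate batches will receive either 708 mg anhydrous calcium propionate or the current 422 mg chloride. We prefer propionate because it also inhibits mold, but 669 mg calcium acetate monohydrate may replace it.
2. Pectin will be dissolved in 100 mL water at 80 °C and plasticized as usual. CMC will be dissolved in 50 mL at 70 °C, and the solutions merged at 75 °C.
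3. The salt, in 50 mL water, will be introduced gradually with vigorous mixing, followed by 30 minutes of stirring at 75 °C.
4. We will record pH at room temperature, expecting 4.4–5.0 with propionate. Test batches near 3.5 will be flagged as still substantially protonated.
5. Viscosity may double, so mixtures that pour poorly will be spread at a 1.2 mm blade gap. All films will dry for 18 hours at 40 °C.
6. We will measure thickness, strength and oxygen permeance at 25 °C and 30% humidity.

**Analysis.** The primary outcome is permeance multiplied by thickness, which prevents thickness differences from being credited to the salt. We will report the chloride-to-propionate ratio with a confidence interval, treating each batch as one replicate.

**Limits.** We anticipate similar strength and a ratio below six, which humidity may shift. This design cannot separate pH from other effects of the anion. We expect neither a better carbon dioxide barrier nor useful moisture protection.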